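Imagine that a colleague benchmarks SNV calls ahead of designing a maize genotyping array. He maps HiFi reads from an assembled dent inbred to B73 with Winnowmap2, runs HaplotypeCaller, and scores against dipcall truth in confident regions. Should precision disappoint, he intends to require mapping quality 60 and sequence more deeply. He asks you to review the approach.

His fallback misses an important source of error. Parts of the dent genome have no one-to-one match in B73, and their reads get placed inside the regions he trusts. Some reach mapping quality 60, so his cutoff would retain them, and deeper sequencing supplies more. Over half his SNV calls could be false.

He should make minimap2 his baseline. Although the two aligners are level on human data, Winnowmap2's small-variant F1 is lower in plants when minimap2 builds the truth. Switching still leaves the stray reads, however.

The essential addition is a control in which read origins are known. He should simulate HiFi data from the dent assembly at around 10-fold and 30-fold, then select reads with a majority of bases from one-to-one sequence. After mapping the selected and complete sets genome-wide with each aligner, he can compare precision on a single chromosome.

If selection fails to restore it, he should look at truth errors, dosage and indel artifacts. If it succeeds, mismapping is the problem. Tighter masks and a closer reference are untested fixes, so he should try them and rerun the benchmark before committing SNVs to the array.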